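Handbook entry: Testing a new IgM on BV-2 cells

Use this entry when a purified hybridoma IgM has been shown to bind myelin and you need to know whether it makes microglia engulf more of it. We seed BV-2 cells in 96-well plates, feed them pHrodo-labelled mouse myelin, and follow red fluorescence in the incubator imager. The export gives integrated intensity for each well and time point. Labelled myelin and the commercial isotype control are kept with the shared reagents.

A control IgM can lower the 24-hour myelin signal below that of cells given vehicle alone. For background-subtracted signals from test antibody (T), control (C) and vehicle (V), T/C = (T/V)/(C/V). If the control cut uptake by a quarter, an inactive antibody would therefore seem to raise it by a third. Steps 1 and 6 matter most.

1. Include T, C and V on every plate, all with cells and myelin, because only vehicle shows basal uptake. Match buffers and remove preservatives, which can affect the cells.
2. Use spare wells for matched doses of both antibodies, such as 20 and 80 µg/mL, to reveal dose dependence.
3. Supply 0.5% serum that has not been heat-inactivated, since enhancement can disappear without complement.
4. Image every two hours for 24 hours and take the area under the curve. BV-2 groups may need over ten hours to separate.
5. Calculate T/V, C/V and T/C within each of at least three independent experiments, so that daily differences in brightness cancel. Derive confidence intervals from the log ratios. With a dose series, test each antibody's vehicle-normalized slope against zero.
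6. Claim stimulation only if the T/V interval lies above 1, and specificity only if T/C also passes. T/C alone could reflect suppression by the control, so report all three ratios.
7. If C departs from V, try a second nonbinding IgM. The evidence for suppression rests on one laboratory and one product, so never apply a fixed correction.
8. Check that enhancement vanishes with unrelated membranes and shrinks with Fc blockade, to test its dependence on target and receptors. Cytochalasin D confirms internalization but cannot validate stimulation, because it also abolishes basal uptake.
9. Confirm uptake independently by measuring CNPase in lysates, keeping both controls. Recalculate C/V for each readout and duration, since a control that looks neutral at two hours may suppress later fluorescence.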